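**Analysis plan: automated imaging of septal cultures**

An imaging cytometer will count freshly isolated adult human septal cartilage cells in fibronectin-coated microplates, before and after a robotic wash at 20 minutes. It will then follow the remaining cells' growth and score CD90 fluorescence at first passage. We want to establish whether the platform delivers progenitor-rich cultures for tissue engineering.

Every readout will be compared with unwashed, unsorted cells from the same donor at matched density. We anticipate retention near one half, which cannot represent a rare population. CD90 positivity will not be scored as success, because it increases during culture with or without sorting. Retained cells ordinarily show no measurable lead in short-term growth, although findings on selection depend on the laboratory. We will therefore calculate within-donor differences in doubling time and matrix production. Unless these favor retained cells, the platform will run without the wash.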